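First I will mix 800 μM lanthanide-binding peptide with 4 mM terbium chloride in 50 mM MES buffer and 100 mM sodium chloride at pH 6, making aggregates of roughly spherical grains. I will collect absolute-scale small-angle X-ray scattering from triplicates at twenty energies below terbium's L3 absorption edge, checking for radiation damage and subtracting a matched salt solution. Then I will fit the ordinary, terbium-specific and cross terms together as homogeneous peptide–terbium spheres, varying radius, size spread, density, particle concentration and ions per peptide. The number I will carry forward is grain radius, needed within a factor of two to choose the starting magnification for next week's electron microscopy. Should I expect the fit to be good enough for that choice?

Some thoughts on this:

Density, particle concentration and ions per peptide can trade off in this fit, because intensity scales with particle number times contrast squared. The energy dependence helps with composition but may leave those values poorly separated. Radius, however, comes from where the curve bends along the scattering-vector axis. Even a tenfold error in concentration, offset by contrast, leaves that bend in place.

Is there enough signal to see it? Taking a peptide mass near 2 kDa, 800 μM is about 1.6 mg/mL, a workable synchrotron concentration even before the molecules gather into strongly scattering grains. The terbium-specific term may be noisy, since each ion changes by only around ten effective electrons against a few hundred excess electrons per peptide. Squaring that ratio gives roughly a thousandth of the total intensity, but the strong ordinary term carries the size anyway.

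Binding also depletes dissolved terbium relative to the blank. Removing even all 4 mM, at about 60 electrons per ion, changes the solvent by 0.24 moles of electrons per liter against water's 555. That is about 0.04%, negligible beside a grain contrast of tens of percent.

The more serious question is whether touching, unequal grains can be treated as simple spheres. Aggregation adds intensity at the smallest angles and a neighbor correlation near 3 to 3.5 divided by the radius, while a sphere's first minimum falls at 4.5 divided by the radius. Even confusing those features would shift the size by only about 1.3 to 1.5 times. Scattering also favors larger grains, but a 20% spread raises the apparent radius by only about a quarter, and fitting the spread accounts for much of that. Typical instruments cover radii from about one to many tens of nanometers, a generous window for peptide grains.

I am fairly confident the radius will land within a factor of two, which is all the starting magnification requires. Run the measurement and fit as planned.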